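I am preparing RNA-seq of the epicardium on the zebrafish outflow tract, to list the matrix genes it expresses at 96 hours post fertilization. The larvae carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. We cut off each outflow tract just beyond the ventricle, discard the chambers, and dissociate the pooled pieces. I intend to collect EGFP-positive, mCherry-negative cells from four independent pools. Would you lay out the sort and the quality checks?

Your proposed gate suits this preparation. Rejecting mCherry causes trouble when a sample is meant to represent ventricular epicardium, because some of those cells are weakly red in these larvae. In a whole-heart suspension, losing them probably shifts the sample toward the outflow tract. You discard the chambers before dissociation, and the outflow tract is your target, so there is no ventricular population to preserve. Go ahead as planned.

1. Prepare nonfluorescent, EGFP-only and mCherry-only controls of the same age. Use whole hearts for the mCherry control so that it contains plenty of bright cells. Set compensation and positive boundaries with these tubes.

2. Dissociate each pool for the same length of time, filter it, and keep it cold. Add a viability dye that can be distinguished from both reporters, such as DAPI.

3. Exclude debris by scatter, select singlets by pulse height and area, and remove dead cells.

4. Collect the EGFP-positive, mCherry-negative events directly into lysis buffer. Any bright red events are most likely muscle carried over from the cut edge, and you can leave them out. Record the cell count for each pool.

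5. Sort some mCherry-positive, EGFP-negative cardiomyocytes from spare hearts as a purity reference.

6. Check that your collected cells are enriched for postnb, wt1a and aldh1a2 and depleted of sarcomeric transcripts relative to that reference. If muscle transcripts are high, revisit the dissection and singlet gate.

7. Prepare the four libraries together with a low-input protocol, keeping each pool as a separate biological replicate. Rank the matrix genes that are detected consistently across pools.

In your methods, state where you made the cut, and describe the sample as tcf21-positive cells from dissected outflow tracts. Your gene list will apply to that region.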